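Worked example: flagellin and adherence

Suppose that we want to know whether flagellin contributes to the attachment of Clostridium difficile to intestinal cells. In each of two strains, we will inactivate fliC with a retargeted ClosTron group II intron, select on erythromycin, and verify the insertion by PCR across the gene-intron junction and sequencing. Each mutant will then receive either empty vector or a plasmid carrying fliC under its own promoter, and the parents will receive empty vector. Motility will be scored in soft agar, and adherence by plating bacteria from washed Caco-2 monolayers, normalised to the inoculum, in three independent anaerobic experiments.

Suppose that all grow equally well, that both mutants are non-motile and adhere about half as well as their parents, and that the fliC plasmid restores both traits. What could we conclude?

The first concern is whether the phenotypes come from losing fliC. Junction PCR confirms the intended insertion but would miss a second intron elsewhere in the chromosome. To explain these results, however, a stray insertion would have to cause similar defects in two separately made mutants, and those defects would have to be corrected by supplying fliC alone. A shared retargeted intron could conceivably hit the same secondary site twice, but the plasmid would not repair that site. Restoration of both traits therefore makes this explanation very unlikely, and it also argues against a polar effect on neighbouring genes. The empty vectors account for plasmid carriage, and equal growth argues against a simple difference in multiplication during the assay.

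A second question is how flagellin acts. The mutants lose both the filament and the ability to swim, so fewer bacteria might be recovered because they bind less well or because they reach the monolayer less often. Loss of fliC can also alter the expression of other genes. Any of these could plausibly produce a twofold difference, which limits claims about mechanism, but each would still be a consequence of losing flagellin.

The supported conclusion is that fliC is required for motility and contributes to Caco-2 adherence in both strains under these conditions. It is not essential for attachment, since about half remains without it. Showing that flagellin is itself an adhesin would take further work, such as comparison with a flagellated but paralysed mutant, with the bacteria centrifuged onto the cells.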